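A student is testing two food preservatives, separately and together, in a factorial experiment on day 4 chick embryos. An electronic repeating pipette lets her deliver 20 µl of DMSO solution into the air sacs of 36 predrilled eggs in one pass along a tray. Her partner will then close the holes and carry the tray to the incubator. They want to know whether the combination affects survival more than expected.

**What does the fast pipette leave unsolved?**

Dosed eggs still stand awaiting wax. Just minutes upright reportedly raises mortality, probably because the embryo floats directly under the solvent.

**How should the pair work?**

They should dispense once, seal that egg and immediately rest it sideways before dispensing again. Incubation then continues horizontally.

**How certain is the benefit?**

It rests on experience, without controlled evidence. They should first try their routine on vehicle-only and untouched eggs, checking delays and membrane punctures if vehicle deaths greatly exceed a tenth.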